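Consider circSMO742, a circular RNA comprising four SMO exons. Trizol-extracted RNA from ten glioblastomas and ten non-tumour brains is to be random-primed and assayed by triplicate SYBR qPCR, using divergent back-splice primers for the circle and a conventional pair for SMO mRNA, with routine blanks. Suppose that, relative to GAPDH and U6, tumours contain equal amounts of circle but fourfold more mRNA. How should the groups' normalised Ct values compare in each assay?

I start from the arithmetic. With efficient amplification, each doubling of template brings the threshold one cycle earlier, so fourfold more mRNA means two cycles and equal circle means no shift. Random priming copies both forms, although the circle has no poly(A) tail.

Could the extra linear SMO in tumours leak into the circle assay, given that it contains the same four exons? On linear cDNA, divergent primers point away from each other and cannot amplify exponentially. They need the back-splice junction. Template switching during reverse transcription can occasionally imitate that junction, and blanks would not reveal it. However, to shift the tumour result by even half a cycle, such artefacts would have to supply roughly 14% of the control signal and then quadruple. For a circle expressed well enough to measure reliably, I think that is unlikely. A single melt peak, a sequenced junction and RNase R resistance would confirm the product's identity.

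I also wonder about the reverse overlap. If both conventional primers lie within the circularised exons, they will count the circle too, diluting the fourfold change. If the circle contributed a tenth as much signal as the mRNA in controls, the apparent increase would be 4.1 divided by 1.1, or about 3.7-fold, which is still 1.9 cycles. It would have to contribute about 60% as much to cost half a cycle. Most circles are well below their host mRNA in abundance, and placing one primer outside those exons removes the issue, so I have no particular reason to expect much compression.

I therefore expect the normalised Ct (target minus reference) for circSMO742 to be about the same in both groups, giving a ΔΔCt near zero. For SMO mRNA, it should be about two cycles lower in the glioblastomas, giving a ΔΔCt near −2.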